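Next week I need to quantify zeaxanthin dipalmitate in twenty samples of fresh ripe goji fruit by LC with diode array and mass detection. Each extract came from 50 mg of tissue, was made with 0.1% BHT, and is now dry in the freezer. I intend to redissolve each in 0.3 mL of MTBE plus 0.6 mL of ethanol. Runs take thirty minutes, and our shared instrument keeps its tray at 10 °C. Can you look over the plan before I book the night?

Most people leave the tray chilled to prevent degradation, but here that can cost around 10% of the diester signal hourly, even in your solvent. Slow crystallization is suspected, though not established.

Change the tray to 20 °C and let your BHT handle oxidation. Redissolve and filter immediately before loading, and recheck the temperature, since others use the instrument. Beforehand, inject your most concentrated extract hourly for ten hours and fit area against time. Proceed when hourly percentage drift, 100 × slope / intercept, is negligible. Otherwise, dilute and test again.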